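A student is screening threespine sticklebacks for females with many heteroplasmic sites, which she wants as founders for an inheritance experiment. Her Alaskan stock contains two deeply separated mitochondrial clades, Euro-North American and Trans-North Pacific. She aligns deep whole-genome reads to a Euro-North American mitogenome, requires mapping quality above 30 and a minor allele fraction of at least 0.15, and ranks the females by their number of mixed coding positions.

Question 1. Which females are likely to top her list, and why might they be poor choices?

Trans-North Pacific females are likely to lead, because distance from the reference can create apparent heteroplasmy that passes her filters at any ordinary depth. She could end up breeding fish whose mitochondria are nearly uniform.

Question 2. How should she produce a better ranking?

She should place every female on a coding-region tree, select an intact, complete reference near each clade's root, and realign each fish to the one for its clade. Counting, quality exclusions and ranking all come after that realignment.

Question 3. How can she tell whether the reference mattered, and what stays uncertain?

She should also align each fish to the opposite clade's reference under identical settings, then apply a paired rank test within each clade. Higher counts on the mismatched reference in both directions indicate bias. This check matters because the effect has not been widely tested. Her best candidates still need confirmation, since matching does not rule out contamination or nuclear copies of mitochondrial DNA.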